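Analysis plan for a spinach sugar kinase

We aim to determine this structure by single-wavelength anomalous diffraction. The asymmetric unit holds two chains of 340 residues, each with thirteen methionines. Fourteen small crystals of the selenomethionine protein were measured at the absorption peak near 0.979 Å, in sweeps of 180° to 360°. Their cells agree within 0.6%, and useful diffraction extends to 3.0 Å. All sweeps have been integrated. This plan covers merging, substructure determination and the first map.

Most crystallographers would begin by scaling these sweeps together in AIMLESS, and we will do so. That choice becomes risky when many crystals are pooled for native sulfur phasing. Bijvoet differences are then about 1%, small enough for residual scaling error to hide, and one should merge everything with local scaling and anomalous weighting in phenix.scale_and_merge before judging the crystals. Our crystals, however, contain selenium measured at its peak. With about one selenium per 26 residues, we expect differences of roughly 5% or more, comfortably above ordinary scaling errors. We need neither special merging nor multiplicity in the hundreds.

The work will proceed in six steps.

1. We will determine the symmetry in POINTLESS and place all sweeps on a common indexing scheme.

2. We will check cell agreement with BLEND and exclude any crystal that is clearly non-isomorphous.

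3. We will scale and merge in AIMLESS with Friedel mates kept separate. Per-batch statistics will be used to identify and trim frames affected by radiation damage or poor centring.

4. We will examine anomalous completeness, half-set anomalous correlation and the SHELXC estimate of d″/σ by resolution shell. The initial search cutoff will lie where d″/σ declines to about 1.3, compared with about 0.8 for pure noise.

5. We will search for up to 26 selenium sites in SHELXD, starting with 1,000 trials and allowing for some disordered methionines. We will look for solutions that stand apart from the rest in both CCall and CCweak.

6. We will calculate phases and run density modification in both hands, accepting the hand that gives connected, protein-like density. Sites should coincide with methionine side chains as the model is built.

If the signal is unexpectedly poor, we will first check selenium incorporation, the beam energy and radiation damage.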